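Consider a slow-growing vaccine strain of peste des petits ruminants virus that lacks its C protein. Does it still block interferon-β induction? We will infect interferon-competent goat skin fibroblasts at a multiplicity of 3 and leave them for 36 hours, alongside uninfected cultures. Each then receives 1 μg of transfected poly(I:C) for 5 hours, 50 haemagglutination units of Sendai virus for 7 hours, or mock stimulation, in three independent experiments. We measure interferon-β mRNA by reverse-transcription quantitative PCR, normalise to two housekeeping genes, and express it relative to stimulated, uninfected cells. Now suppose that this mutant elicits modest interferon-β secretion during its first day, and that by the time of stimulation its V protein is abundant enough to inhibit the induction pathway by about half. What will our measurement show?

Let's draw the timeline. During the first day, the mutant elicits interferon while V is still accumulating. At 36 hours, we compare these cultures with cells that have never seen that interferon. RIG-I, MDA5 and IRF7 are all interferon-inducible, so the infected cultures may be much better equipped to detect both poly(I:C) and Sendai virus.

How much priming would matter? If V halves the response, twofold priming erases the apparent inhibition. Modest interferon exposure over many hours can readily boost fibroblast responses severalfold. As a rough illustration, fourfold priming multiplied by one half gives twice the control signal.

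Could V prevent this by also blocking interferon signalling? It may reduce it, and a multiplicity of 3 should infect about 95% of cells. But this virus grows slowly, so interferon has a window in which to act, and the sensors already made will persist. Our infected, mock-stimulated wells reveal ongoing interferon-β transcription, but they can look nearly silent while the cells remain primed. Subtracting them won't fix the comparison.

So we should most likely see interferon-β mRNA around or above 100% of the stimulated, uninfected control, rather than 50%, and could wrongly conclude that the mutant no longer blocks induction. To separate the effects, we can include a JAK inhibitor such as ruxolitinib in both arms from the time of infection, confirming that interferon-stimulated genes stay low and checking V abundance. Uninfected cells pretreated with a matching interferon dose would show how large the priming is.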